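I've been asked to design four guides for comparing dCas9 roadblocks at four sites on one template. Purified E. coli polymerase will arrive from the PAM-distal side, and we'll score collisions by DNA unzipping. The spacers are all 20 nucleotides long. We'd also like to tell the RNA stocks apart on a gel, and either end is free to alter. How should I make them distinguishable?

Different lengths of filler would be easy. At the 5′ end, though, I'd be leaving loose material exactly where a pairing gets pulled apart, and a strand that is already lifting is probably easier to strip away.

The advancing polymerase closes the DNA bubble and pushes the guide off, 5′ end first. Padded guides would therefore leak more, by amounts I can't predict, and I'd blame their target sites.

So an unpaired 5′ tail is a change to roadblock strength. Nor can I use extensions that pair with the displaced DNA strand, since those bridge the bubble and strengthen the block. I'll start all four guides at their first target-paired base, keep the scaffolds identical, and identify the stocks by reverse transcription and sequencing. Chase time and GreB will be the same throughout.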